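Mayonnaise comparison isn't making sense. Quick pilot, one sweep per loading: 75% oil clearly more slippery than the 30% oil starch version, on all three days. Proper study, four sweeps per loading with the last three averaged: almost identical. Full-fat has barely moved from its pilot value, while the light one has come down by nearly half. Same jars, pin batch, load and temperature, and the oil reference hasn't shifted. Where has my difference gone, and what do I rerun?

Your difference is most likely in the first sweep, which the new protocol throws away. The pilot measured fresh mayonnaise, while your full study measures mayonnaise already worked in the contact. Full-fat probably forms an oil film straight away, whereas the light one improves with rubbing as its starch structure breaks down or oil builds up on the pins. The biggest drop tends to come between the first two sweeps, so averaging the last three can nearly erase the difference.

Before rerunning anything, plot sweeps one to four separately for both products, averaging only same-numbered sweeps across loadings, and compare sweep one with the pilot.

- If the light one starts at its pilot value and then falls, the averaging explains it. You may need no rerun, provided you saved the first sweeps.
- If it's already low in sweep one, look for an added run-in, a longer temperature hold or more stirring during loading, and restore the pilot handling.
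- If it stays low even with the exact pilot method, the opened jar may have changed through repeated spooning or separation. Compare it with an unopened one.

If you need new data, run at least three fresh loadings per product on each of three days, in random order, with the same gentle loading and rest time. Keep all four sweeps, and use fresh or thoroughly degreased pins each time so that an oil film can't carry over. Specify sweep one as the main comparison and the change from first to fourth as a second result. Count loadings as your replicates, since successive sweeps measure successive states of one sample.

To find out why the light one falls, add two short tests. Leave one loading undisturbed for the duration of three sweeps before measuring, where low friction would point to time or warming. Then, after a normal four-sweep run, replace the sample without washing the pins. Friction that stays low points to a deposited film, or to run-in pins if washing doesn't restore it, while a return to the high value points to breakdown of the sample.

If the first sweeps bear this out, report both findings: the light mayonnaise starts less slippery and catches up with working. The early value describes the nearly intact product, but you'd need sensory ratings to tell which sweep best reflects the mouth.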